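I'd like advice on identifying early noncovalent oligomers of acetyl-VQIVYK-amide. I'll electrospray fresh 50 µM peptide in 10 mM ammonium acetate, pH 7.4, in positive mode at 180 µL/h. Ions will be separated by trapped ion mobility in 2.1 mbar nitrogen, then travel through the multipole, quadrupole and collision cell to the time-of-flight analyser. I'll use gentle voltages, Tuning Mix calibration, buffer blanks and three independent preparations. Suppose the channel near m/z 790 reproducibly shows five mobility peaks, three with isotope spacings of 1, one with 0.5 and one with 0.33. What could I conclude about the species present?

The peptide weighs about 789.5 Da, so any n-mer carrying n protons falls near m/z 790.5. Spacings of 1, 0.5 and 0.33 therefore indicate a singly charged monomer, a doubly charged dimer and a triply charged trimer. It is tempting to read the five peaks as three monomer conformers plus two oligomers.

However, mobility is measured first, and mass only after the ions have crossed the multipole, quadrupole and collision cell. An oligomer that breaks along that path yields fragments recorded at its own mobility. A doubly charged dimer can split into two singly charged monomers, and larger clusters can shed one. Would enough break to matter? These small complexes are weakly bound and strained by charge repulsion, and ordinary transfer voltages can dissociate them even at gentle settings. A small dissociating fraction would give a visible peak. Three well-resolved, stable conformers of a singly charged hexapeptide seem less likely to me. Calibration, blanks and repeat preparations would not reveal the difference.

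I also have to ask whether the oligomers existed in solution. At 50 µM, a droplet 100 nm across holds roughly 15 peptides, so clustering during evaporation could plausibly supply dimers and trimers, particularly at this flow rate.

My likeliest reading is one true monomer peak, with the other two singly charged peaks being fragments of oligomers that broke after mobility separation. Dimer and trimer ions do reach the analyser, although they too could come from larger parents. I would check whether the extra peaks align in mobility with intact oligomers, such as those near m/z 1185 or 1580, then isolate those parents in the quadrupole and look for 790. Varying only the voltages after the mobility cell should change fragment intensities without moving their mobility positions. Until then, I would not assign conformers or cross sections to the extra peaks, and I would want a dilution series with nanospray before calling the clusters solution oligomers.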